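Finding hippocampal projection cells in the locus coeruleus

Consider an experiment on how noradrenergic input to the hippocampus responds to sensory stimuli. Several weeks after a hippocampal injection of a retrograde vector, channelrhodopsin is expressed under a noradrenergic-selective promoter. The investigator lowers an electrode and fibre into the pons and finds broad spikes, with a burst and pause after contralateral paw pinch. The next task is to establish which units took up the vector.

In this nucleus, the deciding measurement is the rise in firing during sustained light. Apply fifteen 1 s blue pulses of about 20 mW, allowing 15–20 s for recovery. A unit is tagged when its counts reliably exceed those in the preceding second (paired permutation test, p < 0.01) and its spike shape is preserved. Increases of roughly three- to sixfold are typical. Illuminated units that are unaffected or inhibited are untagged, although incomplete labelling means some may still reach the hippocampus.

A unit that passes remains tagged even if brief flashes do nothing. Spike timing mainly reveals how much photocurrent a cell receives, and retrogradely labelled cells receive little. Rejecting slow responders, or shelving them as ambiguous, removes perhaps a third to a half of excited units and favours strong expressers. It also buys little protection, since activated noradrenergic neurons seem to inhibit untransduced neighbours instead of exciting them.

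Support for this rule is limited, and not all laboratories agree. Check it in your preparation by collision testing, and confirm that only dopamine β-hydroxylase-positive cells express the opsin. Nonselective expression calls for strict timing criteria.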